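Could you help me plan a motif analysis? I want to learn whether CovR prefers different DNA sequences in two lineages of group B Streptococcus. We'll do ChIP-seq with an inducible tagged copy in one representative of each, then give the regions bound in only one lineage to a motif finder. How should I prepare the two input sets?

Most people would subtract peak lists from one low induction, but that can fill your "lineage-only" sets with shared sites. Collect both strains at 50 and 200 ng/ml anhydrotetracycline instead. Compare each region's enrichment, handling promoter and non-promoter regions separately and ignoring list lengths. Phosphorylation differences can mask binding in either lineage, though protein shortage or inefficient immunoprecipitation could also explain missing peaks. Published results differ among labs, so check abundance by Western and phosphorylation by Phos-tag before trusting the leftovers. Remove every region that passes in both strains at either dose before searching for motifs.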